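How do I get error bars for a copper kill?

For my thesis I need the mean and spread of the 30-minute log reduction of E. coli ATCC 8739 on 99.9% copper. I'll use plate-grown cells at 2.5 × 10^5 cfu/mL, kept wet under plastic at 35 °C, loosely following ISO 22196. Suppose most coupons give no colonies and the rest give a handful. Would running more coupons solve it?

More coupons would mostly give you more zeros. Put more bacteria on each one instead. With your strain and setup, the log reduction doesn't detectably shrink between about 10^5 and 10^9 cfu/mL, so a thicker suspension leaves more cells to count.

A workable recipe is 400 µL of 2 × 10^8 cfu/mL in 1/500 nutrient broth, under a 4 × 4 cm cover in a humid chamber at 35 °C. Stick with plates for growing the cells, because broth cultures are harder to kill on copper. Keep your 30 minutes for the thesis measurements too, since the kill increases with time. For each replicate, take R = log10(control count / copper count), using an inert coupon incubated equally long.

Different labs do get different answers on density, so make one preliminary comparison. Split the same replicate cultures into low and high densities, and expose them side by side with their own controls, for one shorter time that leaves both countable. Unless R shifts beyond the replicate scatter, collect your error bars at the high density and list it as a modification in your methods chapter.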